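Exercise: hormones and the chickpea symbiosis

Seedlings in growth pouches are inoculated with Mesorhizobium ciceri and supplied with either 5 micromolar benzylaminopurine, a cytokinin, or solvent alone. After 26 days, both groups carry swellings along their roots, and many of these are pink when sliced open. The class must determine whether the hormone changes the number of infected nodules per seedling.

Cytokinin can induce chickpea pseudonodules that develop pink centres and peripheral vascular bundles without any rhizobia. Counting pink swellings could therefore conceal inhibition or suggest stimulation. Instead, section the swellings centrally, including the pink ones, and stain with 0.05% toluidine blue at pH 4.4. Count as infected only those with large central cells whose contents stain dark purple. Stained walls alone do not qualify. Evidence for this misleading colour is limited, so compare your sections with those from uninoculated hormone-treated seedlings and inoculated solvent-treated seedlings.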